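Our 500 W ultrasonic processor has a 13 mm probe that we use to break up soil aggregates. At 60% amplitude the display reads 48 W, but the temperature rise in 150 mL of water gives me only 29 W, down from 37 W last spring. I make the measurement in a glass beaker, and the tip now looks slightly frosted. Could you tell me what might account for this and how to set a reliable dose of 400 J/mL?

The likeliest cause is tip erosion, since frosting is early cavitation pitting and reduces the power delivered. A loose tip or a change in beaker or immersion depth could also contribute. The display reports electrical power, so it normally exceeds the calorimetric value.

1. Clean the mating surfaces and tighten the probe and tip. Polish light frosting flat with fine abrasive paper if the manufacturer allows it, or replace the tip. A return to about 37 W with a new tip confirms wear.
2. Recalibrate in an insulated cup with 150 g of water starting slightly below room temperature. Record temperature for two minutes, in triplicate. Power is the slope in °C/s multiplied by 627 J/°C. A bare glass beaker can make this read 10% or more low, though that only explains the decline if your setup changed.
3. Divide the required 60,000 J for 150 mL by the measured power. That means 34.5 minutes of sonication at 29 W, or 27 minutes at 37 W, excluding pulse pauses.
4. Fix the vessel, soil loading and immersion depth (about 15 to 20 mm), and use an ice bath to stay below about 35 °C.

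Recheck power every 10 to 20 samples, because equal energy at lower power may disperse less. If a new tip doesn't restore output, have the converter and generator checked.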